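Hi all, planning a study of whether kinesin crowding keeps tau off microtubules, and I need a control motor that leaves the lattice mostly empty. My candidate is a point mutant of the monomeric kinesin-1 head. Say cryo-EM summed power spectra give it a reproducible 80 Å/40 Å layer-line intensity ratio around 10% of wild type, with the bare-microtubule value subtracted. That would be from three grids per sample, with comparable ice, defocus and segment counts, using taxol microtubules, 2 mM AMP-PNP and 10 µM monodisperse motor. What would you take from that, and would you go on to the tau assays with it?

One head per tubulin dimer adds density every 80 Å, so the amplitude of that layer line grows roughly in proportion to occupancy. A power spectrum records amplitude squared. For randomly scattered heads, 10% of the wild-type intensity therefore corresponds to the square root of 0.1, or about 32% of wild-type occupancy. At 10 µM motor in AMP-PNP, wild type should be near saturation, which puts the mutant on roughly one dimer in three.

That estimate is approximate. Heads also contribute to the 40 Å line, so the denominator changes with decoration. If binding were strongly cooperative, with some segments full and the rest bare, summed intensity would scale nearly linearly and occupancy could approach 10%. Conversely, heads that are attached but mobile would contribute little while still taking up space. Three grids with comparable ice, defocus and segment counts make an imaging artefact unlikely, subtraction handles the small tubulin background, and monodispersity argues against motor lost to aggregation. None of these establishes how intensity converts to coverage.

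The difference matters because tau is long. Its repeat region extends over roughly three or four dimers along a protofilament. With 10% random occupancy, the chance that four consecutive dimers are free is 0.9 to the fourth power, about 66%. At 32%, it is about 21%. Tau is flexible and need not engage every repeat, but most of its possible footprints would contain a motor. Such a control could displace tau itself and shrink the contrast with wild type.

The spectra thus support reduced ordered decoration, plausibly near a third of the sites, and the tau assays should wait for one direct measurement. Co-sediment the mutant with microtubules at the concentrations and in the buffer intended for tau, and quantify heads per dimer, subtracting motor that pellets alone. If the result is about 0.1 or less, proceed with this mutant. If it is nearer 0.3, choose a weaker binder as the control.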